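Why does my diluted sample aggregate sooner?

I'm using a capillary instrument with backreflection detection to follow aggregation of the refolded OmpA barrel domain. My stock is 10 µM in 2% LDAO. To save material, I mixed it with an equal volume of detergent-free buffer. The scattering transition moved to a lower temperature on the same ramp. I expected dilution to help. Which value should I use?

Each value may be right for its own mixture. You halved the detergent along with the protein, and preserving their ratio doesn't preserve the midpoint. Losing detergent can cost more protection than you gain by having less protein, even if micelles remain in great excess. They may help keep partly unfolded barrels apart, though that explanation is untested. This happens in the sample, so capillaries are as susceptible as cuvettes.

The pattern has little testing across proteins, but you can check yours in one run. Load one set with 2, 5 and 10 µM protein, all in 2% LDAO. Load another with 2.5, 5, 10 and, if you can prepare it, 20 µM, in 0.5, 1, 2 and 4% respectively. Include detergent blanks and verify folding beforehand.

Plot both sets against protein concentration. The first may slope down as you expected, while the second slopes up. Choose a dilute, folded sample with a complete transition, then keep both concentrations and the ramp unchanged in future comparisons. Quote all three with every midpoint.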